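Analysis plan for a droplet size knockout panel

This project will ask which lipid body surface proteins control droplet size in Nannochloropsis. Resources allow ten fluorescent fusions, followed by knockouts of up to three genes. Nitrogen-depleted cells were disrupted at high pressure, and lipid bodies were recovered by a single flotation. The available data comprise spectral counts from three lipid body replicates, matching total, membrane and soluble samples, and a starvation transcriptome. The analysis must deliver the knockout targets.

The floated fraction arises as a mixture of droplets and whatever broken cell material rises with them, and its counts report each protein's share of that mixture. Carryover lowers a coat protein's share, while stripped coat and unrecovered droplets may raise its share in the controls. Whatever the exact cause, a major coat protein can show no enrichment in a usable preparation. Requiring enrichment could therefore remove the best knockout targets before any mutant is made.

**Acceptance.** We will accept the preparation if staining shows intact droplets and the known coat protein is abundant. Its ratios will determine neither acceptance nor any threshold.

**Quantification.** Proteins must have at least two peptides and occur in every lipid body replicate. Abundance will be spectral count over length, divided by the sample total of those values and averaged across replicates. We will calculate a separate ratio against each control and record nondetections.

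**Eligibility.** Abundance within the top 10% will suffice alone. Proteins may also enter through enrichment exceeding tenfold against any control, detection solely in lipid bodies, induction exceeding fivefold, or homology indicating a role with lipids.

**Selection.** That pool will probably be large and contain many doubtful entries, so its ordering is the decisive step. After setting aside obvious contaminants, we will assign most fusions in descending order of lipid body abundance. Enrichment over all controls will decide between comparable proteins, but a few abundant, unenriched ones will be included, especially any resembling coat proteins. Induction alone will not advance a scarce protein. Hydrophobic anchors will not be required, because genuine residents can lack them.

**Knockouts.** Fusions will be compared with a neutral lipid stain in the native alga, where their binding partners are available. Up to three colocalizing proteins will proceed to knockout, and we expect only a minority to qualify.

**Limits.** The ranking has slender, retrospective support and predicts location only. We will record localization against abundance rank to check it, treat the cutoffs as adjustable, and reconsider enrichment if cleaner isolations strongly enrich the marker.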